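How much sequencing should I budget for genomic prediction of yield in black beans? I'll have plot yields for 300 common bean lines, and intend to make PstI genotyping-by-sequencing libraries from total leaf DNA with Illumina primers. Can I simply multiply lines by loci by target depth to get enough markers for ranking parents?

That calculation assumes useful libraries. In yours, mitochondrial DNA can create a dominant product near 90 bp that supplies no nuclear markers. It looks like dimer, yet fresh reagents won't remove its template. Pilot a few lines with blanks. If that band appears only with bean DNA, resuspend ground leaf in buffer with 0.5% Triton X-100 and extract what pellets in 10 minutes at 200 g. Pair this with 72°C annealing and extension, using primers long enough for it, to suppress the product. Select 200 to 500 bp as insurance, then budget from those libraries.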